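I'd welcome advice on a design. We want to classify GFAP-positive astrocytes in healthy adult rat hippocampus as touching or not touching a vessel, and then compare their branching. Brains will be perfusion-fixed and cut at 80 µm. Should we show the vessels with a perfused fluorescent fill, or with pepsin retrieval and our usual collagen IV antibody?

With the antibody, detection depends on penetrating the very structures you're classifying. Whatever a reagent fails to reach drops silently out of the data. Protein aggregated on beads can give a clean-looking digest with many proteins missing, possibly because the enzyme never enters the clumps.

Your missing items would be thickly wrapped vessels, and their astrocytes would be filed as touching nothing. Poor access is only a possible explanation, but GFAP-rich rat segments often lack collagen IV staining despite pepsin, so astrocyte contact is underestimated.

Take the fill, after checking that it is unbroken inside dense wrapping and that GFAP looks as it does after ordinary fixation. I'd pilot cold dextran–acrylamide, since limited mouse evidence suggests that tomato lectin labels incompletely and fluorescent gelatin can shrink the GFAP-positive area.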